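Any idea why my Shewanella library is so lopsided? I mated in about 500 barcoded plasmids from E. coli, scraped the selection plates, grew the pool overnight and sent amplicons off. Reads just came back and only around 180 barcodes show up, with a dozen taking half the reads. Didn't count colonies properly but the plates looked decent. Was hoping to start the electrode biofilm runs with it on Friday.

My best bet is a bottleneck at the mating, made worse by uneven growth on the plates and overnight. Only about 220 independent transconjugants would give you 180 barcodes, and plates can look decent because of donor carryover. Next likeliest is a donor pool that was already skewed, especially if it was regrown in liquid. The third possibility is PCR jackpotting from too little template or too many cycles.

Check the reads today for adequate depth (50,000 is plenty) and for barcodes lost to strict filtering. Then sequence the donor pool alongside two independent PCRs of the Shewanella pool, using about 10 to 50 ng of DNA and 18 to 22 cycles. If the same dozen dominate the donor, remake that pool from the original stocks or transformation. If the replicates disagree, fix the PCR, since the library may be fine. An even donor and matching, skewed replicates point to the mating or outgrowth. Also streak the pool on LB, where Shewanella is usually salmon pink, to look for surviving E. coli.

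To rebuild, thaw a whole donor aliquot and grow it briefly. Wash off the antibiotic, mix about 1:1 with recipient, and run several spot matings for 4 to 8 hours at 30 °C. If your donor is WM3064, include 0.3 mM DAP for mating and omit it for selection. Count dilution plates and aim for 25,000 to 50,000 colonies. Scrape while they are small, mix well and freeze single-use glycerol aliquots, skipping the overnight. Sequence one before committing reactors.

I would postpone Friday's real run and use the current pool as a pilot, measuring how many barcodes survive attachment to the electrode, which is another bottleneck. If the barcodes are just neutral lineage tags, the well represented ones may still give usable data, provided you sample the inoculum at time zero. If each marks a different construct, you could be missing nearly two thirds of the experiment.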